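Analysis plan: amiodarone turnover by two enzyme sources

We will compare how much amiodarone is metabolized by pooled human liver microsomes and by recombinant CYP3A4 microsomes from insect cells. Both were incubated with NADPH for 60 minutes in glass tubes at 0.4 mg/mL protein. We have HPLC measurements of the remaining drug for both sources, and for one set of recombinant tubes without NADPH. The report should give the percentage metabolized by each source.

The existing liver data will be reported only as percent parent recovered, with the fraction metabolized marked undetermined. Non-metabolic loss of a hydrophobic drug can differ between preparations by tens of percentage points, even in glass at matched protein. Subtracting the recombinant control could therefore create the entire apparent liver turnover, so we will give no provisional estimate. Evidence for such differences is narrow and their cause is unsettled, which is why we will measure the loss in our own materials.

1. We will incubate each preparation in replicate with and without NADPH. We will include a microsome-free blank, plus non-expressing insect microsomes with NADPH to detect host activity.
2. We will measure parent at zero and at every sampling time, comparing it with the amount added to reveal immediate losses. Extraction will be identical throughout, with minimal plastic contact. We will not assume that an acetonitrile quench recovers everything.
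3. Within each preparation, percent depletion will be 100 × (parent without NADPH − parent with NADPH) / starting parent. Differences within replicate scatter will be reported as unresolved.
4. If background loss or scatter rivals depletion, metabolites will become the main readout. We will check the substrate for desethylamiodarone and quantify products against authentic standards. Percent conversion will be 100 × summed background-corrected moles of metabolites / starting moles of parent. This is a lower bound, since products may be missed or adsorbed.
5. We will sample early and compare rates only while product rises linearly, because the sources may plateau at different times.
6. We will check that products roughly account for depletion, list any large gap as unexplained loss, and state both measured and nominal drug concentrations.

Depletion will remain the main readout wherever it clearly exceeds the loss in that preparation's own reproducible control. Later runs may share a control only after recovery has been shown to be equal.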